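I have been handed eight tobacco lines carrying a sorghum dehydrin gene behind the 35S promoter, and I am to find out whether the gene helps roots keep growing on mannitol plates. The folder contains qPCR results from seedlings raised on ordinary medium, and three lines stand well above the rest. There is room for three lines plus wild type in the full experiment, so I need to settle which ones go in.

Those numbers don't tell me what the roots will express on mannitol. Even with 35S, stress can remove much of a transcript, and I could mistake a useful gene for a useless one. I don't know how often that happens, so I'll check. I'll grow all eight lines and wild type with and without mannitol, three independent pools each, matching the assay's dose, age and timing. Then I'll subtract the mean Ct of references unaffected by mannitol from the transgene Ct. The three lines with the lowest values on mannitol go forward, with both measurements reported.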